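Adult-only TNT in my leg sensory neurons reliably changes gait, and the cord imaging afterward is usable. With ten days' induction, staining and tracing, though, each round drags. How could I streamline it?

I'd overlap cohorts first, because that gives you results every week without changing a working assay. Then cut the tracing, and test whether you need all ten days.

1. Set crosses and start induction weekly, so one cohort is inducing while another stains and a third is analyzed. Keep age at induction fixed and include controls in each.
2. Run one induction time course, recording gait at days 0, 3, 5, 7 and 10. Silencing often takes effect within a few days, but structural changes can lag, so compare cords at the earliest gait plateau with day 10 before switching. If the anatomy needs ten days, keep the shorter induction for behavioral screens.
3. Try skipping antibodies if you have a bright membrane reporter. Fix for 20 to 30 minutes in 4% paraformaldehyde, wash, mount and image native fluorescence that day. If it's dim, try a dye-conjugated nanobody overnight. Keep the full stain for experiments needing nc82 registration or the finest branches.
4. Trace only what the question requires. Arbor volume, extent and midline crossing can usually come from a Fiji macro or ilastik applied to one neuromere. For branch length or topology, use semi-automated tracing in SNT. Check either approach against about ten cords you've already traced, including both genotypes.
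5. Batch the imaging. Mount cords in rows, in the same orientation with spacers, and run saved positions unattended with fixed settings. Restricting the stack to the relevant neuromere saves both scanning and analysis time.

For the next round, I'd run the time course and split the day 10 cords between native fluorescence and your usual stain, with six to eight per genotype for each. That tests both shortcuts while preserving a comparison with your existing data.

If you don't already, dissect the flies you filmed and keep their cords in numbered wells. One cohort then supplies both datasets, and you can relate each animal's gait to its anatomy.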